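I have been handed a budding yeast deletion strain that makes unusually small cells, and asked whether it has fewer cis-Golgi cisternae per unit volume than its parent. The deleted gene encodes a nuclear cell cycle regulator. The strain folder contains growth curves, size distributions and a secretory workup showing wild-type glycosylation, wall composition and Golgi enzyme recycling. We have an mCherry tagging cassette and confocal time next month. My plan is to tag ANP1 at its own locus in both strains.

Before I order primers, is there any reason Anp1 would behave differently in this mutant? It is a mannosyltransferase subunit that helps build the wall, and retrograde transport keeps it in the Golgi. In a strain with impaired glycosylation or trafficking, such as ecm9Δ, a tagged version can be unobtainable even though the strain grows well. The protein can also be depleted from the Golgi, so that I would miss cisternae that are still there. In that case I would want a marker outside the affected pathway.

The secretory workup answers my question. Glycosylation and the wall are normal, so there is no known weakness for a tag to aggravate. Recycling is normal too, so Anp1 should stay in place equally well in both strains. Anp1 is a reasonable choice.

I will order the C-terminal tagging primers, transform both strains together and confirm integration by PCR. Then I will collect whole-cell z-stacks at identical settings, count puncta, divide by each cell's volume and compare the strains across independent cultures.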